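How do you tell that a molecular motor is turning? You can attach a bead and keep the tracks that form clear circles. But many working motors trace blobs, and the tidy circles can be disproportionately slow. The speed comes out too low, while the kinetic curves look perfectly respectable.

Genome researchers face something similar when they map nucleosomes, the protein spools that package DNA, by digesting the DNA between them. Fragile spools yield fragments shorter than the accepted size, so occupied stretches look vacant. In each field, an entry requirement modelled on familiar specimens shuts out a whole class of real ones.

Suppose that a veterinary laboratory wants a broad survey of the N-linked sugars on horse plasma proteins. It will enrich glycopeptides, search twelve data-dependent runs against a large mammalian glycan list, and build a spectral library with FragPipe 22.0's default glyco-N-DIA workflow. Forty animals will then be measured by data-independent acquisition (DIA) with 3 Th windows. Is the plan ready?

Here too, candidates must qualify before being measured, and any class lacking the qualification will leave no trace. The equivalent of a clear circle is an entry in UniMod, a database of protein modifications. Unlike a blurry track, an excluded glycan may have excellent data. The horses would seem to make fewer kinds of sugar than they do.

This workflow identifies glycans without UniMod identifiers but drops them at library export, however many runs are added. In human plasma, that costs roughly 45% of identifications. The share in horses needs checking.

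Before running the herd, reduce the identifications and the library to unique peptide-glycan pairs, and calculate the fraction exported for each composition. Check vanished compositions against the builder's UniMod table. If there are gaps, search the DIA spectra directly in Byonic, with precursors computed from the intact-ion (MS1) scans, which is the deepest route in human plasma. Report library quantities as covering a subset.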